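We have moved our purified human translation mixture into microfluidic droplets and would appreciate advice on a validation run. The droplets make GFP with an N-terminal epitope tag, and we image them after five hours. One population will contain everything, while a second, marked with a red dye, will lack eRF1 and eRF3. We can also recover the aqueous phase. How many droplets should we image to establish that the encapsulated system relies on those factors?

More droplets may not settle it, because both populations could be bright. During a long incubation without release factors, a mismatched aminoacyl-tRNA can apparently take the stop codon and let translation carry on. GFP generally tolerates additions to its C terminus, so your camera could miss the change entirely.

Collect the populations separately and measure protein length. Include a third emulsion without an elongation factor to define true loss of synthesis. From your transcript, work out the distances to the following in-frame stop and the 3′ end. Every ten codons adds about 1.1 kDa, so choose the gel accordingly.

After imaging, break enough of each emulsion for a clear anti-tag blot, and treat half of each sample with RNase A. Look for bands above normal GFP that are specific to the omission and survive treatment. A band that drops back was peptidyl-tRNA. Examine the full lane, since protein divided among several lengths can look like a poor yield.

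The support for this comes from one bulk system, and findings elsewhere vary. Try a pilot emulsion before committing to the full run.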